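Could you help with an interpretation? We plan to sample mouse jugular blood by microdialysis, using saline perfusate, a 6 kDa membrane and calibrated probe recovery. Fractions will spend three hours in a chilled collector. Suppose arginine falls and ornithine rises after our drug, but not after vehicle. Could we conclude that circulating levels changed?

Those hours in the collector catch the eye, because a sample that can still react trades its original contents for products. Respiratory syncytial virus, for instance, loses the original shape of its fusion protein in the refrigerator. In mouse whole blood, two hours on ice can give arginine below 20 µM and ornithine above 150 µM, probably through arginase, which is why blood is spun immediately and its plasma quick-frozen.

Unlike the viral refolding, though, this conversion needs a catalyst. Cells and arginase are far too large to cross your membrane, so neither reaches the vials. Yes, that result would indicate a change in the circulation. Collect as planned, correct for probe recovery and compare drug with vehicle.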